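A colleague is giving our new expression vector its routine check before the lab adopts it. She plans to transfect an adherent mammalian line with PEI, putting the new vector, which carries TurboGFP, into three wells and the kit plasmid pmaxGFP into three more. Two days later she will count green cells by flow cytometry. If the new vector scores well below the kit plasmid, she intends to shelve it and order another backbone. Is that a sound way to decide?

Her plan could discard a good vector. In transiently transfected mammalian cells, TurboGFP gives lower brightness and a lower percent positive than the GFP in pmaxGFP, even from the same backbone. The proteins are close relatives, but her vector starts at a disadvantage because of the one it carries.

The percentage looks like a count of cells that took up DNA, yet it counts only those that outshine an autofluorescence threshold. Dim expressers are scored as negative. The kit GFP probably carries more cells over that line by giving more detected signal per cell.

The essential revision is to clone the identical reporter insert into both backbones. I would have her proceed as follows.

1. Replace TurboGFP in the new vector with the exact GFP insert from pmaxGFP.
2. Grow cells in six-well dishes to 50 to 80% confluence. Assign wells to the rebuilt vector, original pmaxGFP and a nonfluorescent plasmid, all to be transfected together.
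3. For each well, mix 2 μg DNA with 2 to 5 μg PEI in 250 μl serum-free DMEM, using the same PEI dose throughout. Leave it for 15 minutes at room temperature.
4. Remove the culture medium, add the complexes dropwise, and add 2 ml complete medium.
5. At 48 hours, gate on intact cells and set the threshold against the nonfluorescent control. Record percent positive and the mean intensity of the positives.

A vector that trails with TurboGFP can prove about equal to the kit backbone in this comparison. A gap that survives deserves attention, starting with the promoter and intron, since CMV with a chimeric intron gives roughly twice the brightness and percent positive of the human EF1A promoter.

She should hold the order for another backbone, swap the insert, and adopt the new vector if its rebuilt version reads about level with pmaxGFP.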